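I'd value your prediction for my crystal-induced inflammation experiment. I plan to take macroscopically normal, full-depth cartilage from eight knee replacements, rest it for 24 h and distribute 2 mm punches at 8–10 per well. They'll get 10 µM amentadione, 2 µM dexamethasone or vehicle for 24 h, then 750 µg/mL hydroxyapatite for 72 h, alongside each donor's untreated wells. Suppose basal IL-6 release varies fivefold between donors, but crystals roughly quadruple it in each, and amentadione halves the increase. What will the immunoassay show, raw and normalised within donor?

Your donors' starting state is the first thing I'd consider. Cartilage that looks normal in a replaced knee can already have microscopic degeneration, which may contribute to the fivefold spread in basal release. To upset the prediction, it would have to leave some donors unresponsive or already at maximum output. You have specified a roughly fourfold response in every donor, so that isn't happening here. It only means you should describe the tissue as macroscopically preserved cartilage from diseased joints, and be cautious about claims on disease onset.

The other issue is tissue quantity, because normalising within donor doesn't remove differences between that donor's wells. Eight versus ten punches is a 25% difference, and thickness varies too. To erase the drug effect, though, the amentadione wells would need about 60% more tissue than the crystal-only wells. Randomly distributed punches are unlikely to do that, so I'd expect modest scatter, which expressing release per wet weight will reduce.

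For the raw immunoassay, call the lowest donor's basal release one unit. That donor will read about 1 untreated, 4 with crystals and 2.5 with crystals plus amentadione. The highest donor will read about 5, 20 and 12.5. Pooled concentrations will therefore overlap widely, and one donor's untreated well may exceed another's stimulated well, although each donor shows the same rise and partial fall.

Normalised to each donor's untreated wells, the values should cluster around 1, 4 and 2.5. Amentadione thus inhibits the crystal-induced increase by 50%, but lowers total IL-6 by about 38%, leaving roughly 62% of the crystal-only value, so state which you report. Dexamethasone should also lower IL-6, probably strongly, though your assumptions don't fix its size. A paired analysis of log concentrations across the eight donors will capture this pattern well.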